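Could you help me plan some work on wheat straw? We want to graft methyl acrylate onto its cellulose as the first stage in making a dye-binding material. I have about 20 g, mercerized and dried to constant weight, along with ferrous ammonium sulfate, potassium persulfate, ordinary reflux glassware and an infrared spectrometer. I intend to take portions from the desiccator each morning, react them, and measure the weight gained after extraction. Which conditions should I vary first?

Vary the time the straw spends in water before the reaction. Cellulose taken straight from a desiccator may graft only a few percent even though it was mercerized, probably because drying closes off its interior. Tuning reagents on fiber in that state could waste weeks.

Begin with replicate 0.5 g portions. Stir half of them slowly for 24 hours at room temperature, each in 100 mL of water. Give the others their water just before use. This check matters because the recipe has only slender support, from citrus peel, and straw may behave differently.

Treat every portion alike from there. Keep it in its water, in a flask fitted with a condenser inside a fume hood. You can leave air in the flask, although that tolerance may not carry over to open vessels or other initiators. Bring it to 40 °C and add the iron salt and persulfate in a 1:1 molar ratio, starting with a few millimolar and refining by trial. Stir for 10–15 minutes, add distilled methyl acrylate gradually to 0.24 mol/L, and maintain 55–65 °C for two hours.

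Wash the solid with water, remove homopolymer with acetone in a Soxhlet for 72 hours, and dry it. Report 100 × (extracted dry mass − starting dry mass) / starting dry mass. Extract again to confirm that the mass is stable. Since leftover hemicellulose also absorbs near 1735 cm⁻¹, count that ester band as evidence only if it has grown relative to your mercerized straw.

If soaking helps, keep extending it until there is no further improvement, and adopt that time for all later work. If swollen straw still grafts poorly, verify the temperature, persulfate dose and reaction time. Running at 45 °C or stopping after an hour can forfeit most of the graft, as can a very different water volume. Leave the iron equimolar, and put nitrogen last among the things to try.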